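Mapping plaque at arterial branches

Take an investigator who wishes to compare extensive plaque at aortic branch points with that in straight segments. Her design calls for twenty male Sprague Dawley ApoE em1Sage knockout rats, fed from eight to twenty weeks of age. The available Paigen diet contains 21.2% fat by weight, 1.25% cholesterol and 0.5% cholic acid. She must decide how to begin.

Most people would switch all twenty rats at once. However, this diet kills young males of this line in about two weeks, long before the planned mapping. Since laboratories' results differ, establish local survival first. Consult your own records matching line, sex, age, diet and duration. Lacking those, feed three or four knockouts for at least four weeks beside normal-diet controls, checking twice daily under approved humane endpoints. If deaths or distress appear, abandon that recipe and test a milder one. If survival is good, begin the cohort and keep monitoring.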